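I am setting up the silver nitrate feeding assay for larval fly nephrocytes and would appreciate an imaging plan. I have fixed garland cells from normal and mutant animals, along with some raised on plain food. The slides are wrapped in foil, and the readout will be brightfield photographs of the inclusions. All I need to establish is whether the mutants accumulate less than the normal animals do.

Plan on a timed ultraviolet exposure for every sample. Protecting silver from light seems sensible, but it can leave the inclusions yellowish, so that normal cells look nearly as empty as defective ones. UV turns them brown for good.

1. Warm up the mercury lamp. Photograph a spare silver-fed normal sample before exposure through the DAPI cube and after 5, 10, 20 and 40 accumulated seconds. Use the earliest time at which the colour stops deepening. About 10 seconds has worked at 100 W, although the optimum and the contrast gain are unmeasured.
2. Set the camera on that browned sample and leave it alone.
3. Find each experimental cluster by transmitted light and deliver the chosen dose once, keeping the objective, attenuation and field diaphragm the same.
4. Return to brightfield, capture several depths and stack them.
5. Treat the plain-food cells likewise. They should have no brown granules.

If the mutants still lack granules, a short fluorescent dextran pulse in fresh, living cells helps separate poor uptake from poor delivery to lysosomes.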